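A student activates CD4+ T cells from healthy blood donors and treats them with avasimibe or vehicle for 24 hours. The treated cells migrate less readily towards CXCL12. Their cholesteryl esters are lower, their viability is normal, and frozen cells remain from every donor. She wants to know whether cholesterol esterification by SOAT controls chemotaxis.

**1. Do lower esters and good viability establish that SOAT is responsible?**

No. In activated human CD4+ T cells, avasimibe also suppresses glucosylceramide synthase (GCS), raising plasma membrane ceramide and lowering hexosylceramide about as much as the GCS inhibitor D-PDMP. That could explain the whole defect. The evidence is limited and does not cover migration, so she must test it.

**2. What else should she measure?**

She needs plasma membrane hexosylceramide and ceramide, plus free cholesterol. For each donor, she divides the treated hexosylceramide/ceramide ratio by the vehicle ratio, cancelling differences in membrane recovery. Values consistently below one suggest reduced GCS activity, even without a ceramide rise.

**3. Which comparison separates the explanations?**

She should measure chemotaxis with vehicle, avasimibe, pactimibe and the selective GCS inhibitor eliglustat in parallel, matching the two SOAT inhibitors for ester depletion at non-toxic doses. If only eliglustat reproduces the defect, GCS is favoured. If only pactimibe does, with sphingolipids unchanged, SOAT is favoured. If both do, both may contribute. Matching D-PDMP alone is insufficient because it has its own off-target effects.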